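Tet-On vectors in cells immortalized with Tet-Off

In a cell line immortalized with a Tet-Off system, stable clones carrying a Tet-On vector can express their transgene without added doxycycline. Anyone predicting induction from the vector alone risks spending weeks selecting clones that have no off state.

The likely cause is tTA, the Tet-Off activator, left from immortalization. It binds the same operators as the Tet-On activator rtTA, but does so without doxycycline. Any host with enough active tTA should therefore drive an introduced Tet promoter, even if the vector encodes rtTA. Alternatively, picking fluorescent colonies may enrich for leaky integrants.

The known case is the human granulosa line HGrC1, in fluorescence-picked clones carrying BiTet vectors that encode rtTA3, where doxycycline-free culture is implied rather than explicit. How close this baseline comes to full activation isn't established, and doxycycline could raise expression, lower it or leave it unchanged. Activator levels and integration site may well change the outcome.

By default, read your line's derivation. If it includes Tet-Off, pilot the vector with and without doxycycline before selecting clones. Inspect baseline expression as well as fold induction, because normalizing untreated cells to one hides a promoter that is already on.

To test for resident tTA, transfect parental cells with an rtTA-free Tet reporter and a constitutive marker. Culture for 48 hours in medium with tetracycline-free serum, with and without about 1 μg/mL doxycycline. Strong signal that doxycycline suppresses indicates tTA, whereas unsuppressed signal suggests leak. Low signal in both, despite good transfection, argues against tTA.

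If continuous expression suits your question, a workable approach is to treat the vector as constitutive. Confirm transgene expression and compare each clone with a fluorescent-protein-only control line made under the same selection. This allows comparisons between lines but provides no off state within a clone.

Ordinary Tet-On expectations, with routine leak checks, apply in hosts known to carry no Tet regulator. A clone with a measured low baseline and strong induction is inducible whatever its history, and promoters without Tet operators give tTA nothing to bind.

If your pilot shows a low baseline and strong induction, proceed with Tet-On and confirm that each clone is off without doxycycline. If the baseline is high and sustained expression will do, use matched controls. If you need timed onset, first try a tTA-free host or an unrelated switch such as cumate, or screen for tight clones if the reporter shows no tTA activity.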